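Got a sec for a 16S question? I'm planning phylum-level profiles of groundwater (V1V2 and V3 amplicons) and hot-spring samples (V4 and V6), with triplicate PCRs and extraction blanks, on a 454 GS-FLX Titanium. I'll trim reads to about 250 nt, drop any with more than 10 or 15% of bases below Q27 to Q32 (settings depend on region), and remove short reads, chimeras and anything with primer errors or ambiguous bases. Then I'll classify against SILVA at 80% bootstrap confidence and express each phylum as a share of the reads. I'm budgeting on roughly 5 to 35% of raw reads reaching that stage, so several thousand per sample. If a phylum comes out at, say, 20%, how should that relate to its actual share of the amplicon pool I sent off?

A 454 instrument reads a run of identical bases as a single flash and infers its length from the brightness. Longer runs are harder to call and receive lower quality scores, even when called correctly. Quality therefore depends partly on the sequence itself, and related organisms, which share sequence features, tend to pass or fail a filter together.

That would matter little if you were discarding a few percent of reads, but you expect to lose 65 to 95%. With a cutoff that severe, typical reads are near or beyond the failure line, and a few extra homopolymers can change a group's survival substantially. Pooling by phylum won't reliably average this out, especially in hot springs, where one or two lineages may make up most of a phylum.

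So you can't assume that 20% of the surviving reads means 20% of the amplicon pool. For illustration, if that phylum's reads pass at 10% while everything else passes at 20%, its real share was about 33%. If it passes at 40% against the same background, its share was about 11%. Sampling error on several thousand reads is only around one percentage point, so the result could look precise while being well off. Triplicate PCRs share the bias, and blanks won't reveal it. Its direction can also change between regions, which is awkward when your two habitats use different regions and thresholds.

You can measure the filtering effect from the same run. Classify the reads after basic length, primer and chimera clean-up, then again at increasing quality stringency, and calculate retention for each phylum in each region. Phylum assignment tolerates a few errors in 250 bases, so you gain little from such harsh filtering here. I'd use lightly filtered or denoised reads for the composition profiles, and trust the stringent 20% as a pool estimate only if it holds steady across those settings.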